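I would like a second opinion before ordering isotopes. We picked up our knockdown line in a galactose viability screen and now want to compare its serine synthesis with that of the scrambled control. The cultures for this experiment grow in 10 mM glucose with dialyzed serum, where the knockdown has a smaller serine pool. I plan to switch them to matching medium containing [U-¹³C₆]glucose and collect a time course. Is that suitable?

Yes, go ahead. Tracer choice becomes difficult when a defect must be studied in galactose, because the nutrients in that medium label 3-phosphoglycerate poorly. That calls for spiking in labeled glucose for just 10–30 minutes. Your cultures grow in glucose and show their phenotype there, so the tracer is their usual sugar and there is no galactose-dependent state to preserve. Switch to the matching labeled medium and collect your time course. Confirm similar 3-phosphoglycerate labeling, then compare the corrected M+3 fractions of phosphoserine and serine before they plateau.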